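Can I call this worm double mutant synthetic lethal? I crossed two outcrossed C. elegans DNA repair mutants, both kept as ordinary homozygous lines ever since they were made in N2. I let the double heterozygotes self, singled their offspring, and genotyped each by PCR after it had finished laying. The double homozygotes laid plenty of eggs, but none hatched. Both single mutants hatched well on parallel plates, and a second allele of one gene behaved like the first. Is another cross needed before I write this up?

Your double homozygotes came from plain heterozygotes, identified by PCR, with no balancer anywhere in their history. That means you can read the result in the usual way.

A zero needs another cross when the mothers were picked from a balanced stock, because the parental balancer can affect apparent viability even in animals that no longer carry it. For example, slx-1; him-6 can look completely lethal when derived from nT1, yet give some live progeny when derived from hT2. The remedy is to change the balancer or to genotype the offspring of unbalanced heterozygotes. You already took that second route, and your second allele makes a background mutation a less likely explanation.

Go ahead and calculate viability as hatched eggs divided by eggs laid. Multiply the two single-mutant viabilities to get the value expected under independence. Since both hatch well, that product will be far above your zero. Report synthetic lethality among the progeny of double homozygotes, and give the alleles, the crossing scheme and the numbers of mothers and eggs.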